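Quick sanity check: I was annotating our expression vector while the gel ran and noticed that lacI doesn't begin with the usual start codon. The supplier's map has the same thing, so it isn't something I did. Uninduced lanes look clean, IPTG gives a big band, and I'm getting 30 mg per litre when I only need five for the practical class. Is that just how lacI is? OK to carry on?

Yes, that's just how lacI is, and you're fine to carry on. The native E. coli gene starts with GTG rather than ATG, and most expression vectors have kept it. GTG is a normal bacterial start codon, used by roughly one E. coli gene in seven. The initiator tRNA still reads it, so the protein begins with methionine as usual. It tends to initiate somewhat less efficiently than ATG, but your clean uninduced lanes show that you have enough repressor, and the big band with IPTG shows that it lets go when it should.

For the annotation:

- Keep the supplier's coding sequence boundaries, and add a note saying "native GTG start" so nobody tries to correct it later.
- If your software shows valine as the first residue or flags a missing start, choose the bacterial genetic code (translation table 11) and allow alternative start codons.
- If the map says lacIq, that refers to a promoter mutation that gives more repressor, and the start codon is the same.

With six times the yield you need, there's nothing to optimise. Keep a glycerol stock of this clone and use the same conditions for the class. The start codon might even make a nice question for the students while their own gels run.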